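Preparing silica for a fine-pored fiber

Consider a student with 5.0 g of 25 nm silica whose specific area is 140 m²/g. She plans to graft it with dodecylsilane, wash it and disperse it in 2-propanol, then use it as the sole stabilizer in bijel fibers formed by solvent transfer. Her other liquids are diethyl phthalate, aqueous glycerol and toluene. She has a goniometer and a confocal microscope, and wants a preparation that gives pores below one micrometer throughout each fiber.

She must control both the grafting level and the pH at which the particles leave water. The second is easily overlooked, yet it can change domain size about tenfold.

First, calculate moles of silane as target fraction × silica mass × specific area × silanol density / Avogadro's number. With 4 silanols/nm², or 4 × 10¹⁸ per m², a 13% target requires 0.60 mmol for her batch. Graft at 70 °C in ethanol, water and acetic acid, then centrifuge and redisperse in water three times.

The decisive step comes next. The washed dispersion is still near pH 3, so stir in 0.1 M NaOH until the measured pH is 7–8, aiming for 8 at this coverage. Avoid overshooting, as silica dissolves above pH 10. The increased ionization carries into alcohol and accompanies much finer domains, although an electrostatic barrier to adsorption would suggest coarser ones. Her goniometer will show little difference.

Centrifuge and redisperse twice in 2-propanol, ending at 30–40 wt% solids. Confirm that the particles remain near their primary size and have a more negative electrophoretic mobility than an unadjusted sample. A modest shift is normal.

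Prepare a near-critical precursor with 16 wt% particles, using about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume. Extrude it into toluene.

For imaging only, transfer a piece into hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide, since hexane alone can disintegrate it. Measure pores from the axis outward, watching for a coarse core and larger water cavities.

Finally, cast a small grid of pH against coverage, including 13% at pH 8 and 17% at pH 7, because the best values depend on each other. These settings come from one silica and liquid system, and the mechanism is unproven. Other liquids need a new grid, and surfactant-assisted or thermally quenched bijels need their own tests.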